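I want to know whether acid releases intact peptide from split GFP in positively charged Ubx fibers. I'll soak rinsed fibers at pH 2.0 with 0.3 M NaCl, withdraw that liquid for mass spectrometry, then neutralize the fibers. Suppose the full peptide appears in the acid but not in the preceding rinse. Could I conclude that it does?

You are exposing a binding site beside a charged solid, whose many weak contacts can disable it. On neutralization, stripped GFP probably sticks to Ubx through negative residues around its empty pocket. Restoring sensing takes 1.0–1.25 M NaCl during stripping and refolding, since 0.5 M falls short and 1.5 M raises background.

Your fibers may well become blocked, but your sample will already be in another tube. Nothing they do afterwards can change its contents. Keep your buffer, desalt the acid sample and rinse identically, and compare their spectra. Finding the full peptide only in the acid would show that this treatment releases intact peptide.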